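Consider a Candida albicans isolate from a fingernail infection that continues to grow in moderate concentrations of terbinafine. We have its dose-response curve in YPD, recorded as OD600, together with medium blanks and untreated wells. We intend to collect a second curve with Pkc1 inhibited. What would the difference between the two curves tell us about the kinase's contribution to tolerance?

Start with a simple model of a well containing terbinafine at concentration c:

OD(c) = B + G × h × f(a × c / T).

Here B is the blank, G is untreated growth, and h is the fraction of growth the inhibitor alone permits. The function f falls from f(0) = 1. T is the cells' relative tolerance, and a is the fraction of terbinafine activity left by any interference. Without inhibitor, h, T and a equal 1.

Subtracting the blank and dividing by the matching terbinafine-free control cancels G and h:

[OD(c) − B] / [OD(0) − B] = f(a × c / T).

MIC80 is the lowest concentration bringing this ratio to 0.2 or below. Hence:

MIC80 with inhibitor / MIC80 without inhibitor = T / a.

The shift measures tolerance only if a is near 1. Halving both T and a produces no shift at all. Moreover, a belongs to the particular pair of compounds, so neither kinase selectivity nor success with another ergosterol inhibitor determines it.

This matters for cercosporamide, the selective choice. It enhances fluconazole but can fail with terbinafine, against which it reportedly protects hypersensitive mutants. The evidence is sparse, and inactivation remains a proposed explanation. The procedure follows from these points.

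1. Use staurosporine as the partner for terbinafine.
2. Keep h near 0.9 by testing twofold steps from about 5 to 1,000 ng/mL and taking the highest dose preserving about 90% growth.
3. Run both gradients, including terbinafine concentrations that alone inhibit by less than half. Read after 48 hours at 30°C and calculate the MIC80 ratio.
4. If the ratio does not fall, verify activity with micafungin. Then examine a separately by looking for better growth at inhibitory terbinafine concentrations or rescue of a hypersensitive strain. Rescue means that you need another inhibitor.
5. If the ratio falls, seek genetic confirmation, because staurosporine could also lower T through other kinases.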